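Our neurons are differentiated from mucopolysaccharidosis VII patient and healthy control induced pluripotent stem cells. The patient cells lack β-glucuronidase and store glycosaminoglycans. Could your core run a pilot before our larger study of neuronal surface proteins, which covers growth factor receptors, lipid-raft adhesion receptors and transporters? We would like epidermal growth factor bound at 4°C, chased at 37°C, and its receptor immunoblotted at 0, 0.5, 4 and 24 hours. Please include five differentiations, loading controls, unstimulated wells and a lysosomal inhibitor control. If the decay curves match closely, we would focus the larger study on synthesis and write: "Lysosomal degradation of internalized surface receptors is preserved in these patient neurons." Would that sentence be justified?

Let's suppose the curves match and ask what could have made them match. Unstimulated wells cover basal turnover, the inhibitor tests whether the loss is lysosomal, and five differentiations show how large a difference you could miss. The gap between 0.5 and 4 hours could hide a moderate delay, and by 24 hours resynthesis contributes, but a severe block should show.

Then whose receptor are we blotting? Progenitors and astrocytes generally express more EGF receptor than mature neurons, so a small contaminating population could supply much of the band, and its share might differ between patient and control cultures. Loading controls wouldn't reveal that, so attributing the signal to neurons needs a check.

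Even if it is neuronal, your sentence moves from this receptor to internalized receptors generally. That would work if they all shared the step the disease is likely to slow. But β-glucuronidase isn't a protease, so any effect on protein degradation is indirect, through stored glycosaminoglycans, altered trafficking or secondary accumulation of gangliosides and cholesterol. Would those affect every cargo equally? Stimulated EGF receptor is ubiquitinated and sorted very efficiently into the interior of multivesicular endosomes, and its band disappears once it is cleaved, well before digestion is complete. Raft-associated adhesion receptors depend more on membrane lipid composition for their sorting, and many transporters recycle repeatedly before being degraded. Lipid storage could strand those proteins in patient endosomes while EGF receptor is cleared on schedule.

I don't know that this happens in your cells, but the pilot would look the same either way, and these are the very classes your larger study covers. The inhibitor can't close that gap, because it only establishes the route taken by the receptor you blot. If you then concentrated on synthesis, you could misread a protein that accumulates through slow clearance.

So matching curves wouldn't justify that sentence or the narrower study. I would run the pilot with two additions: co-stain for EGF receptor and a neuronal marker, and follow one raft adhesion receptor and one transporter in a surface-biotinylation chase. Until those results are in, keep degradation in the larger study and limit the claim to "Ligand-induced EGF receptor degradation was similar in patient and control cultures at the times sampled."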